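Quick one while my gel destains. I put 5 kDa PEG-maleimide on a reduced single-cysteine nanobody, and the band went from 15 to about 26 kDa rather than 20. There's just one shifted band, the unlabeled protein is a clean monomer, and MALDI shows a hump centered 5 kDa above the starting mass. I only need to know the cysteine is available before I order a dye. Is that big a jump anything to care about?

No, that jump is normal, so go ahead and order the dye. PEG is bulky and interacts with SDS differently from protein, so a 5 kDa chain commonly adds about 10 kDa on a gel. Your MALDI confirms one PEG per nanobody, and the hump reflects the spread of PEG chain lengths.

For the dye, use freshly reduced, desalted protein at pH 7 with a three- to fivefold excess of maleimide for an hour or two at room temperature in the dark, then desalt again.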